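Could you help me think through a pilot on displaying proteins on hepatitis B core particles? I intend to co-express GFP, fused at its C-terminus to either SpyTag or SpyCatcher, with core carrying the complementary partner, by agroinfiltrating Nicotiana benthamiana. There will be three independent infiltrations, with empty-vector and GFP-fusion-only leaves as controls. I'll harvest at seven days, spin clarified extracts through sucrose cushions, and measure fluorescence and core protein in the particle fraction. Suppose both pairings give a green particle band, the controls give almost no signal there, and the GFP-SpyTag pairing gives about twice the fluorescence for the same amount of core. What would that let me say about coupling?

The natural reading is that both arrangements couple in the leaf, and that GFP-SpyTag with SpyCatcher-core loads about twice as much GFP. The nearly blank controls show that fluorescence reaches the particle fraction only when core is present, and normalising to core removes differences in particle yield.

The comparison would mislead if one fusion stopped GFP folding properly, since coupled but dark protein would go uncounted. Both bands are green, so neither fusion abolishes fluorescence. To explain the whole difference, SpyCatcher would have to leave about half of the attached GFP dark, or halve its brightness. That is unlikely. GFP generally tolerates C-terminal fusions, SpyCatcher is a small soluble domain, and the chromophore is sheltered inside its own barrel. Chromophore maturation also takes minutes to hours, against days of expression. A modest brightness difference could shift the exact ratio, but is unlikely to create a twofold gap.

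The straightforward reading therefore holds. Provided the difference is consistent across your three infiltrations, you can say that both pairings display fluorescent GFP on core particles, and that the GFP-SpyTag arrangement gives roughly twice as much per unit of core under these conditions. That is a relative measure of loading in the plant, so it doesn't give the percentage of sites occupied or the intrinsic reaction rate. I would take GFP-SpyTag with SpyCatcher-core forward.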